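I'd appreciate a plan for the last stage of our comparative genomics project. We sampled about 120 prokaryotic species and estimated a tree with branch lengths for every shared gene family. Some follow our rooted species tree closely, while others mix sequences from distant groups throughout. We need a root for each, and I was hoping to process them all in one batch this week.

That mixing of distant groups suggests heavy transfer or tree error. Both undermine rooting by reconciliation, and heavy transfer sends its roots toward the tips, so use two passes.

First apply minimal ancestor deviation rooting, which uses branch lengths and assumes roughly even rates. Reconcile those trees with the species tree to count transfers.

Then reroot by parsimony only the families with at most roughly five transfers per hundred leaves, or ten for near-perfect trees. Set loss/duplication/transfer costs to 1/2/5, which roots better than 1/2/3 even when transfers abound.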